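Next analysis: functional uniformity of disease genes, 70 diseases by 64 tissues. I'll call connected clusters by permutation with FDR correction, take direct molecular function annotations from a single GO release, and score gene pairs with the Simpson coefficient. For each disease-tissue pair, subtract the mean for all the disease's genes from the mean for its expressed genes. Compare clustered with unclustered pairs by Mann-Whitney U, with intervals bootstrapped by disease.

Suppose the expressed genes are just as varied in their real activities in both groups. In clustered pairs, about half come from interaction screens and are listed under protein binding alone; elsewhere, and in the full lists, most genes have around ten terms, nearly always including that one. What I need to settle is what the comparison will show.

The Simpson coefficient divides the number of shared terms by the size of the smaller annotation set. A gene listed only under protein binding therefore scores 1 against any gene carrying that term, whatever either protein does. By comparison, two genes with ten terms each score 0.1 if they share only protein binding, and 0.3 if they share two more terms.

For this to matter, such single-term genes must contribute an appreciable share of the comparisons. In clustered sets they make up half the genes, so about a quarter of gene pairs contain two of them and another half contain one. Roughly three quarters of the scores are thus at or near the ceiling. Taking 0.2 as a rough value for well-annotated pairs, the clustered mean is about 0.75 × 1 + 0.25 × 0.2, or 0.8. Unclustered sets stay near 0.2.

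Subtracting the full-list mean does not cancel this, because the full lists consist mostly of well-annotated genes. Their minority of single-term genes might raise the baseline to roughly 0.3 or 0.4, but within a disease the same baseline is subtracted from both groups and the gap survives. A gap of around half the scale should far exceed variation between diseases, and bootstrapping will simply reproduce it.

The comparison will show a much larger apparent gain in uniformity for clustered pairs, roughly 0.4 to 0.6 against about zero or slightly below, very probably with a significant Mann-Whitney result and an interval excluding zero. This will be an artefact of sparse annotation, since the real activities are equally varied. Remove protein binding, treat genes left without terms as unannotated, and compare sets matched for annotation depth, reporting how many genes were lost. The difference should then largely disappear. Switching to Jaccard alone is insufficient, because the quarter of pairs with two single-term genes would still score 1.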